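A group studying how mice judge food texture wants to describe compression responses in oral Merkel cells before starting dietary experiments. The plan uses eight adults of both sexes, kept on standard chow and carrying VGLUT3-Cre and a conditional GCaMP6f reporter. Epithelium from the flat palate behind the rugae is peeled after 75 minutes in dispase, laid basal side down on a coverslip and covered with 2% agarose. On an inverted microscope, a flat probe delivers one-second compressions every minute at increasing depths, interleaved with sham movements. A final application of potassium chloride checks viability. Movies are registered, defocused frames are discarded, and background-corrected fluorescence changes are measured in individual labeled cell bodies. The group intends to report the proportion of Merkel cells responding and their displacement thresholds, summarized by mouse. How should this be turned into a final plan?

The proportion responding is only meaningful if the labeled cells are Merkel cells and there are enough of them. Oral Merkel cells are unevenly distributed, with clusters in the rugae, and the flat region behind them runs into the soft palate, which carries taste buds. VGLUT3-Cre marks any lineage that has expressed the gene, so some labeled cells there could be taste cells. That risk is uncertain but consequential, because some taste cells also respond to potassium chloride and would count as viable nonresponders. More mice would only make the wrong proportion more precise.

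Usable frames may also be scarce. Defocus is most likely during the deepest compressions, and GCaMP6f signals can fade within about a second, so discarding frames could remove brief responses. However, the coverslip supports the basal cells and should limit their axial movement, and calcium accumulated over a one-second stimulus should often outlast release. This does not justify redesigning the rig.

Much longer digestion could damage the cells, while much shorter digestion could leave them behind during peeling, but 75 minutes is reasonable and viability is checked. A minute between stimuli should allow recovery. Agarose will absorb some of the movement, so thresholds describe probe displacement in this preparation, which suits the descriptive aim. Summarizing by mouse properly handles the dependence among cells.

The group should keep the recording protocol and add verification of cell identity, beginning with the first mouse before the other seven are used. Each imaged sheet should be fixed, stained for keratin 8 and GFP, and matched to its movies in a confocal stack. Because taste cells also express keratin 8, classification must rest on shape and position, retaining rounded basal cells and excluding anything within a bud of elongated cells. Only those confirmed, viable Merkel cells should enter the proportions and thresholds.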